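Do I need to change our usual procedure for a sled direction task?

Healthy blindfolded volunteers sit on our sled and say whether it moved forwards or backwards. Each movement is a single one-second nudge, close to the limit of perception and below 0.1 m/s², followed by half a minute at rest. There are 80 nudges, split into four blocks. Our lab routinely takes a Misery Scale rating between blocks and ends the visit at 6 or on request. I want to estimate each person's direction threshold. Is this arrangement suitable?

Run the four blocks under your existing rule. Earlier cutoffs and planning for vomiting matter when strong, continuous oscillation is driving people towards nausea, because a rating of 6 can then become retching almost at once. Your volunteers get isolated, barely perceptible nudges and spend nearly all their time at rest. There is no sustained provocative stimulus, so the rating serves as a routine welfare check.

Start with a few practice movements, randomise direction, and mask the sled's noise so that hearing gives no clue. Vary the amplitude to cover responses from guessing to mostly correct. Check comfort at each break, and end the visit if anyone feels unwell or wants to leave, as you normally would.

For each person, fit P(forwards) = Φ((x − μ)/σ), where x is signed peak acceleration and Φ is the cumulative normal distribution. Here μ is directional bias, and σ is the threshold, corresponding to about 84% correct once bias is removed. Report a confidence interval, since 80 responses give only moderate precision.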